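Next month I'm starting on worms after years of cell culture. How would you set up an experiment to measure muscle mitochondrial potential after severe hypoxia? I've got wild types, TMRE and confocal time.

I'd compare synchronized day-one adults after hypoxia, normoxia and FCCP, ideally with a muscle mitochondrial GFP marker.

1. Load L4s overnight at 20°C on seeded plates containing 0.1 to 1 µM TMRE, using the lowest workable dose. The cuticle limits uptake.
2. Pilot 6, 12 and 18 hours below 0.3% oxygen on dye plates, scoring survival a day later.
3. Mount with polystyrene beads on 10% agarose pads. Avoid azide, which depolarizes mitochondria.
4. Image at a fixed, short interval, since reoxygenation restores potential within minutes. Use 561 nm excitation and identical settings.
5. Measure head body-wall muscle, away from the bright gut, in about 20 worms per group across three runs.
6. Check unsaturated 63x slices for bright puncta. TMRE also stains hypoxia-induced mitochondrial protein aggregates, which can hide depolarization. Count puncta separately and take the remaining mitochondrial median, comparing results with and without exclusion.

Include unstained worms, and titrate FCCP from 10 µM until the signal collapses.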